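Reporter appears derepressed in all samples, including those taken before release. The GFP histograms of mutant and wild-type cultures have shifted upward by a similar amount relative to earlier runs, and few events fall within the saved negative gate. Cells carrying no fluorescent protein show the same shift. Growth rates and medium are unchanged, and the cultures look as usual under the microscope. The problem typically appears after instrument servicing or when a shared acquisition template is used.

This is almost certainly a change in the cytometer's settings or sensitivity. Cells with no fluorescent protein cannot derepress a reporter, so their shift means that the saved gate no longer matches the scale.

There are three causes worth checking, likeliest first:

- The GFP detector voltage or gain has changed, because servicing reset it or the shared template loaded someone else's values. Restore the settings from a good run and save your own protected template.
- The template uses different compensation, a different parameter (height instead of area) or different axis scaling. Compare uncompensated data using the same parameter and transformation.
- Servicing changed the laser alignment, power or filters, so the same voltage now gives more signal. Confirm the GFP filter (usually about 530/30), run the instrument QC and ask the facility whether the baseline was reset.

The quickest check is to compare the metadata of an old and a new FCS file, which usually record voltages, gains and compensation. If they differ, restore the old values and rerun the nonfluorescent cells. If they match, run the same lot of fluorescent beads used before the shift, or look at the facility's bead records. Brighter beads at identical settings point to the hardware. If the beads are unchanged, clean the fluidics, use fresh buffer and check that your scatter gate isn't admitting larger cells or doublets.

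Your existing data are probably usable, provided the bright cells are still on scale. Redraw the negative gate for each run to contain about 99% of that day's nonfluorescent control, and apply it to all samples from that run. The samples taken before release should then look silenced again. Avoid comparing raw intensities across the change.

For future runs, bring nonfluorescent cells, a fully expressing control and beads, and adjust the gain to put the beads at a fixed target. If the old scale can't be recovered, set a new baseline between time courses.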